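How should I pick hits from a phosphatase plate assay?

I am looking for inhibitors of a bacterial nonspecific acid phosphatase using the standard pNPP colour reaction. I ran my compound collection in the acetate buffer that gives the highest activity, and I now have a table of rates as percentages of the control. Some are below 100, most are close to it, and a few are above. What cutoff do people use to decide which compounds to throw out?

Throw nothing out until you have also screened the full collection at pH 8. No cutoff can recover inhibition that your acidic buffer conceals. Compounds near 100%, and even those above it, may inhibit under mildly alkaline conditions.

Set up matched reactions in acetate at pH 5.6 and Tris at pH 8, plus your intended working pH if it differs. Start compounds at 100 µM. Compensate for weak activity with more enzyme or a longer incubation, checking linearity. Quench everything in NaOH so that the 405 nm readings are comparable, then calculate:

Relative activity = blank-corrected rate with compound ÷ blank-corrected vehicle rate at that pH.

A hit is anything reproducibly below the scatter of the controls in any one column. Keep the columns separate, because averaging lets stimulation cancel inhibition. Follow up high values with a dose series across pH, and confirm hits in another buffer.

The switch from stimulation to inhibition has limited support and may not occur with your enzyme. If you only ever need inhibition at one pH, screening there is enough.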